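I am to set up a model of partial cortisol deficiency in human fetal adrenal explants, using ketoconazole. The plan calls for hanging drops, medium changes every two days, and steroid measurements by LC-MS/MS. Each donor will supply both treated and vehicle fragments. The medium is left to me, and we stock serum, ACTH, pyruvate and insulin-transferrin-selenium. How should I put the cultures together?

The obvious concern is that accumulating precursors will cross-react as cortisol, but that is an immunoassay problem, and our LC-MS/MS method can separate them.

What matters more is that I could, in trying to support the tissue, supply the signal that drives the pathway I want to restrict. When a step is narrowed but still open, increased supply may bring output back up. ACTH in every drop might therefore keep cortisol adequate under ketoconazole, and I would be labelling tissue deficient when it wasn't.

In human fetal testis explants, hCG can hide androgen suppression by 1 µM ketoconazole, probably in this way, although laboratories don't all agree. The practice there is to omit hCG from the base medium and test it separately, since even second-trimester tissue makes enough testosterone to show inhibition in 14-day pools. For the adrenal, this gives me only a suspicion. I can't assume that the dose carries over, or that basal cortisol will be high enough.

I'll start with a serum-containing base without ACTH, and divide each pilot donor four ways: vehicle, ketoconazole, ACTH with vehicle, and ACTH with ketoconazole. I'll match the solvent and pool medium per fragment. That should show whether basal cortisol is quantifiable and whether stimulation weakens suppression. If basal output suffices, ACTH stays in its own arm as a responsiveness control. It goes into the shared medium only if the tissue needs it and suppression survives it.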